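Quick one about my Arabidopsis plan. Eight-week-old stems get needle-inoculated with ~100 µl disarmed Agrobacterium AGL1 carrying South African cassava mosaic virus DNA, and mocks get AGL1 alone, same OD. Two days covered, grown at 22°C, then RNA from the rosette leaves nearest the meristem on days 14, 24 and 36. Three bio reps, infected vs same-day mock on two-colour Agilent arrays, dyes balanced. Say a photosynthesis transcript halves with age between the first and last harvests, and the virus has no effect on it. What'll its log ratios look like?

Each array reports infected signal divided by mock signal from plants of the same age. If the transcript falls from 100 units to 50 in both groups, the ratio goes from 100/100 to 50/50. A departure from one therefore requires something that treats the two samples differently.

The needle wounds the stem, the injected liquid floods tissue, and the cover raises humidity and may reduce light. Disarmed AGL1 still provokes defence responses, which can repress photosynthesis genes. However, both groups receive all of these, at the same bacterial density and growth temperature. The one mismatch is that AGL1 alone lacks the binary vector and so delivers no T-DNA. To matter, that local difference would have to alter expression in separate leaves two to five weeks later, which is unlikely.

Leaf selection could also matter, since viral stunting might leave the leaves nearest the meristem at a different developmental stage. That would be an indirect effect of the virus on this transcript, which the premise excludes. Extraction and amplification losses are shared by both samples and should largely cancel.

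The labels are not perfectly interchangeable. Cy5 is more vulnerable to ozone, and dye bias can vary with spot intensity, so a fading transcript could acquire a drifting ratio. Mimicking the age effect would take a twofold change in bias. After dye balancing and intensity-dependent normalisation, the residue is more likely to be roughly a tenth of a log2 unit, and a typical photosynthesis transcript remains well above slide background after halving.

The log2 ratios should therefore sit near zero on days 14, 24 and 36, with ordinary scatter and no systematic trend. The age decline will appear only in the channel intensities, whose average should fall by about one log2 unit between the first and last harvests, provided the arrays are comparably scaled.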